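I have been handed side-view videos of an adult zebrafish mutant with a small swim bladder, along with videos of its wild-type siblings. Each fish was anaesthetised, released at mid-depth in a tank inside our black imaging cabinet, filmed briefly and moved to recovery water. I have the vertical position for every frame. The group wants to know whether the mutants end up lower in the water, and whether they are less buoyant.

Does the cabinet matter here? It would if these fish were choosing their depth. An enclosure can hide a mutant's bottom-dwelling or bring out surface-dwelling without shifting wild types, and I would then want recordings in the open room too.

But these animals were anaesthetised. Whether they sink depends on their density, and a view of the room cannot influence that. The cabinet footage will do. I will calculate vertical velocity and final depth for each fish, then report the genotype differences with confidence intervals, treating individuals as replicates.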